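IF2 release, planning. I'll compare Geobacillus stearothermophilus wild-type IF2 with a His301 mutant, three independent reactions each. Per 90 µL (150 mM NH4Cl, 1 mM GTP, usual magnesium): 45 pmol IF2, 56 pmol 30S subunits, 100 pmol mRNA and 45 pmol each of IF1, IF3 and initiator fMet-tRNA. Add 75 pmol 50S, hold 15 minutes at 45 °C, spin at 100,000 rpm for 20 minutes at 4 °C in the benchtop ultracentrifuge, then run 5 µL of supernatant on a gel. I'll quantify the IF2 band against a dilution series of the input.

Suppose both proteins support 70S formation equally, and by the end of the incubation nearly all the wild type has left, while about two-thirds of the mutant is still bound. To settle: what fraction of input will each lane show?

Your supernatant reports free IF2, so perfect separation would give nearly all the input for wild type and a third for the mutant. Complete recovery corresponds to 2.5 pmol in 5 µL, roughly 200 ng, so both bands should be measurable with a sensitive stain.

Could free IF2 pellet too? At roughly 400,000 g in the cold, an 80 kDa protein moves about 1 mm in 20 minutes, against a path of roughly 5–6 mm in a narrow tube. You might lose up to a fifth or so, less if the loose bottom layer remixes. That affects both proteins proportionally and is far short of clearing the supernatant.

Bound mutant could also dissociate, but much of it would have to escape to obscure the difference. The ribosomes pellet within roughly five minutes, cold slows release, and there is no dilution or cushion to pull the equilibrium apart, so I would expect little effect.

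Expect most of the input in the wild-type lane, roughly 80% or more, and about a quarter to a third in the mutant lane, preserving the approximately threefold difference. Remove and mix the whole supernatant before sampling. If you need exact released fractions, IF2 spun without ribosomes will give you the modest recovery correction.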